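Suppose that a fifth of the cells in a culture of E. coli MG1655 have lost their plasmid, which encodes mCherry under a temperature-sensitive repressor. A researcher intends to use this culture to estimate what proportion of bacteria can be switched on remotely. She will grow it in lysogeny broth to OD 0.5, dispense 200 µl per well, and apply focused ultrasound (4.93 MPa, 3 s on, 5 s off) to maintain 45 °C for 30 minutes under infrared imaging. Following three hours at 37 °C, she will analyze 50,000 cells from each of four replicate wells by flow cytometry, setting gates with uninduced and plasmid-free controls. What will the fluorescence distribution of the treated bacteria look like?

Heating inactivates the repressor, allowing cells that carry the plasmid to transcribe mCherry. Three hours at 37 °C gives enough time for the protein to accumulate and mature. Cells without the plasmid have no reporter gene and can show only autofluorescence, however well they are heated.

Could the treatment kill enough bacteria to enlarge the dark population? That would require many cells to stop making protein. However, 45 °C is around the upper growth limit of E. coli, and substantial killing within half an hour generally needs about 50 °C or more. The cells will mount a heat-shock response and recover in rich broth. Their small size and tough walls also make them resistant to mechanical damage, so killing by ultrasound generally takes vigorous, sustained cavitation. Pulses regulated to hold a well at 45 °C are unlikely to disable a large share.

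Plasmid-free cells may grow slightly faster during recovery, but a culture already at OD 0.5 has only a few doublings left, so the proportions should shift only modestly. With 50,000 events per well, counting error is negligible.

The distribution will therefore be bimodal. Roughly 20% of cells, or a little more, will form a dark peak overlapping the plasmid-free control, and close to 80% will form a broader, bright mCherry peak above the uninduced gate, representing nearly all the cells that kept the plasmid.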